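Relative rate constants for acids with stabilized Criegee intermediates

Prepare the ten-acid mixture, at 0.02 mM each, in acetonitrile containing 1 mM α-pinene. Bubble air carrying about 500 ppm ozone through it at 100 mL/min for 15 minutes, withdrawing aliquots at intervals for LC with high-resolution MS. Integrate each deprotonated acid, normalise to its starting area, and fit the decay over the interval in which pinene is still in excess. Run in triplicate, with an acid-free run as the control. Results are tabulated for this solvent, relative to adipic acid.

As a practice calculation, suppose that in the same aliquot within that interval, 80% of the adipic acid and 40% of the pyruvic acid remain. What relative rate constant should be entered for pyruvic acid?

Both acids see the same Criegee concentration, so I can cancel its time history by taking the ratio of their logarithmic losses. Each acid's MS response also cancels on normalising to its starting area. What I need to check is whether acid leaves or returns by another route.

In the flask, hydroxyl radicals could consume it. However, acetonitrile is about 19 M and pinene starts at fifty times the concentration of each acid. I roughly estimate their combined scavenging at 10⁷–10⁸ per second or more, against 10³–10⁴ per second for one acid. Each acid therefore captures at most about a thousandth of the radicals. Even a full 1 mM of radicals would remove roughly 1 µM, and probably far less, against observed losses of 4 and 12 µM. Excess pinene likewise takes up the ozone, and these polar acids should hardly be stripped by 1.5 L of air.

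Next, the captured acid travels to the instrument as a hydroperoxy ester. Could that give the acid back? Hydrolysis would, but it should be slow in acetonitrile and limited during a brief LC run. Fragmentation in the ion source could also produce the acid's anion, but at the ester's retention time, outside the free acid peak that I integrate.

None of these is likely to shift the result much, so I calculate ln(0.40)/ln(0.80) = 0.916/0.223 and enter about 4.1 for pyruvic acid in acetonitrile. That is per molecule, relative to adipic acid as 1, with no correction for adipic acid's two carboxyl groups.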